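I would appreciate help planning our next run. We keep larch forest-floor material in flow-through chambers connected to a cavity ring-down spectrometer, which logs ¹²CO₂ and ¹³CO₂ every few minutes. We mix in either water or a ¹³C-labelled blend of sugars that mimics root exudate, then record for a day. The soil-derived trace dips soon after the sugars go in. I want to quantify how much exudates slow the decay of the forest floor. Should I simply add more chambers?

First test whether decay slows at all. Microbes can burn your sugars while attacking organic matter for nitrogen, which your analyser cannot see.

Give matched samples of both treatments 99 atom% ¹⁵NH₄Cl at 3 mg N per kg. Measure KCl-extractable ammonium-N (M) and its ¹⁵N atom% excess (E) immediately and after 4 and 24 hours. Uptake masks production, so calculate gross mineralisation as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

If both fluxes fall below controls, slower decay is supported. If mineralisation rises during your dip, report decoupling instead.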